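Dear colleague,

A microbiologist naturally assumes that dark clumps in a culture are biofilm. Yet when viruses burst bacteria, even mutants unable to make biofilm matrix can clump. Software counts those clumps and hides the defect.

Likewise, someone mapping radioactive grains in resin with a gas detector takes each hotspot for a grain. Dust and air pockets also make spots, probably through electrical discharge. Both counts grow because appearance stands in for contents.

Now consider your proposal.

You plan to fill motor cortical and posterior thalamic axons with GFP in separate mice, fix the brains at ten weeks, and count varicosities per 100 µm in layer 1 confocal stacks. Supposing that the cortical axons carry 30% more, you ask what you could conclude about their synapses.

You too would be naming objects without looking inside, which admits impostors. Your equivalents of clumps and air pockets are hollow or mitochondria-only swellings. On thin evidence, about a third of corticocortical swellings can lack synapses, against under a tenth of posterior thalamic ones. That could erase your difference. But these figures come from different labs, and whether pathway or method explains them is untested. Synapses also occur between swellings, where you would miss them.

You could therefore conclude only that varicosities are denser. To go further, use electron microscopy on your imaged axons to measure, for each pathway, the fraction of swellings that are synaptic and the fraction of presynaptic sites detected. Multiply each density by the first and divide by the second. Otherwise, report raw densities with sensitivity ranges covering both errors.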